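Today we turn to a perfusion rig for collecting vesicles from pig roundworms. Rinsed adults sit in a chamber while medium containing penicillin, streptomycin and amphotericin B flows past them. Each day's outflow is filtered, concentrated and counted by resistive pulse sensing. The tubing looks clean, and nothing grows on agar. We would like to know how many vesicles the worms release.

Your instrument can also count mycoplasma. These bacteria can arrive with gut worms, survive rinsing and all three drugs, and follow vesicles through the filter. Routine agar generally misses them, and they make no endotoxin to detect. So put ciprofloxacin in the washes at 10 µg/mL, and keep 5 µg/mL in the reservoir throughout, alongside your other drugs. Run mycoplasma PCR on every day's outflow, and count only collections that pass both PCR and plating. These doses have limited support, so compare contamination, motility and vesicle activity in chambers with and without ciprofloxacin.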